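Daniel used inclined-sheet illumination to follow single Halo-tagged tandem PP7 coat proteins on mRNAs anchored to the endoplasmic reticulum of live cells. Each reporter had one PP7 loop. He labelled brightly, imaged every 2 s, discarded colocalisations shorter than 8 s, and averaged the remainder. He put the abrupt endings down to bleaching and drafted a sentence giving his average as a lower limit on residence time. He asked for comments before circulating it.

Record a separate fast movie and analyse it without the 8 s cutoff. Use about 1 nM Halo ligand and 100 ms exposures at intervals near 0.3 s, then adjust to a tenth of the measured dwell or less.

Visits to one loop can average just three or four seconds in cells, even with nanomolar affinity. A cutoff T keeps exp(−T/τ) of visits of mean length τ, so Daniel may have discarded nine in ten. The survivors average about T + τ, and slow frames can merge successive occupants. His supposed lower limit is probably an overestimate.

He should segment the new traces with minimal gap bridging and fit an exponential, accounting for the detection limit and truncated tracks. He should also test the bleaching explanation. Dwell that holds steady over a severalfold power range and shortens with a tenfold weaker loop indicates dissociation, provided the RNA stays in focus. Timing at this membrane is not established, so these checks matter.

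His existing movies can still give the fraction of mRNAs with at least one 8 s visit in 5 min.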